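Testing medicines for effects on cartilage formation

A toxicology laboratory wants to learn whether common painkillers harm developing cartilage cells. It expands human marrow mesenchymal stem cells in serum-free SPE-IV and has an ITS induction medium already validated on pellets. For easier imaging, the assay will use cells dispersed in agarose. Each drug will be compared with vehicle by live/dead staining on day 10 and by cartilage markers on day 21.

A hurried screen could report drug toxicity in cells already dying from their culture conditions. Medium that sustains these stem cells as pellets may fail them in agarose, even while chondrocyte controls stay healthy. Include 5% SPE-IV in every drug and vehicle well throughout induction, which maintains survival and permits differentiation. Albumin is not an established replacement, because the protective factor is unidentified. Since the evidence comes from one laboratory, first grow drug-free gels with and without the supplement, and compare their live/dead staining, undigested, at about day 10.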